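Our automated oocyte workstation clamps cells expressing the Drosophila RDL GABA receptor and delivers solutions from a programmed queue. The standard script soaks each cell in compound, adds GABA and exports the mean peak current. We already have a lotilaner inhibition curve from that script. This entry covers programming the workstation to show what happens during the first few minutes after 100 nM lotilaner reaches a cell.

Write a separate onset script, because an allosteric antagonist can increase current on first contact. When 100 nM lotilaner arrives with 1 μM GABA, expect a first peak near 130% of control and later peaks near 70%. The standard soak hides that increase, and its curve overstates early block.

1. Run a GABA concentration-response curve and select about EC10 or lower. This limits desensitization and leaves room for the current to grow.
2. Load an oocyte that has never met the drug, and disable the soak. Each cell provides only one first contact.
3. Queue five 30-second GABA pulses at one-minute intervals. A stable baseline lets you distinguish a drug effect from drift.
4. Queue two to five pulses of premixed drug and GABA on the same schedule, so that both arrive together.
5. Export peak and end-of-pulse currents for every pulse. Convert each to 100 × test current / corresponding current in the last control pulse. Both are needed because the enlarged response also decays faster.
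6. Turn off averaging across pulses. A raised first peak and a reduced second peak can average to no apparent effect.
7. Run fipronil on fresh cells. This channel blocker should inhibit during the first pulse, showing that the workstation can detect immediate block.
8. Run the inactive enantiomer, which should stay within about 10% of control, to check for delivery artifacts. Confirm its chiral purity, since traces of active compound matter at high doses.
9. Measure potency in other oocytes, preincubating for about 75 seconds per concentration and testing with GABA near EC50. This describes block once it has developed.

Do not let the software reject a large first peak as an outlier. Evidence for the overshoot is narrow, so use this script to check for it whenever you change the compound, receptor or concentrations.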